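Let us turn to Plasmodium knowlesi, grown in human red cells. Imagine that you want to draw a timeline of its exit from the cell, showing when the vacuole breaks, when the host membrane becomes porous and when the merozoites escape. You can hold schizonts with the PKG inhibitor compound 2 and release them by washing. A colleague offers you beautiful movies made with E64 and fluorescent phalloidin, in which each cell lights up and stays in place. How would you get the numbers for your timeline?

You would make new movies, leaving out the E64.

It is natural to picture that inhibitor as a gate at the finish line, with everything before it running on time. But seeing a step happen tells you little about whether it happened on schedule. In P. falciparum, E64 can make vacuole rupture and poration take about twice as long from washout, with much more scatter. Your colleague's movies could give you a timeline of the drug's effect.

So hold mature schizonts in compound 2. The falciparum recipe is 1 µM for four to six hours, and you should confirm a dose and duration from which knowlesi recovers well. Keep that duration constant. Wash into medium at 37°C containing phalloidin, and start your clock at the wash. Begin filming at a fixed time, within about four and a half minutes. Run a pilot for about half an hour, and let that E64-free distribution set your final window.

What do you score? In DIC, vacuole rupture is a sudden loss of contrast, with merozoites becoming distinct and mobile. Poration is phalloidin entry. Expect it only seconds before the cell bursts, so use fast frames, and if you miss it, give the bursting time as its upper bound. Record cells that burst before your first frame as rupturing at or before that time. Report the fraction that never bursts, and confirm any odd morphology in cells that never met a PKG inhibitor.

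Keep E64 for a separate dish, where you can ask whether poration happens at all. If you later compare lines, remember that it may also shrink a real timing difference, although the evidence for that is thin.

Finally, could you just halve your colleague's numbers? No, because laboratories disagree about the delay, and this is another species. Check it by splitting a culture on several different days. If poration with E64 comes after bursting without it, the normally earlier step has been delayed.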